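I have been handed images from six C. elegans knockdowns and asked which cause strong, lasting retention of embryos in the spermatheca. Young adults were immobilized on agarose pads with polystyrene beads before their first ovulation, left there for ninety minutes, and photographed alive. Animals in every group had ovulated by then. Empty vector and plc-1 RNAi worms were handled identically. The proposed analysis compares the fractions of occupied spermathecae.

My first question is whether anything could have emptied a weak spermatheca before the picture was taken. That is a concern when worms crawl until they are killed. Body movement may help expel their embryos, so a knockdown can give an ordinary count even though it would fail most transits while held still.

These animals, however, went onto the pads before their first ovulation. Every transit happened under immobilization, so crawling cannot have cleared anything, and an embryo that stayed stuck will be in the image. All groups ovulated, so each had the chance to retain one. The proposed count answers the question.

I will score the images blind, confirm that empty vector is low and plc-1 is high, and compare each knockdown with empty vector. Since two spermathecae share a worm, I will treat the animal as the independent unit. I will also note any embryo fragments.

Clearly raised groups go on the list. For the others, I will report no strong, lasting retention under these conditions, remembering that RNAi may be incomplete.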